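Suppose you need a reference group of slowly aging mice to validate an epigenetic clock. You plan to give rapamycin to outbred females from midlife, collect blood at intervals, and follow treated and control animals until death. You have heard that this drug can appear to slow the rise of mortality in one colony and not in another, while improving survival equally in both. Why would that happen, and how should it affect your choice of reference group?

**1. What differs between colonies, and why?**

A Gompertz fit, h(t) = A·exp(bt), divides a survival benefit between baseline hazard A and slope b, with a flatter slope usually read as slower aging. In genetically diverse females, midlife rapamycin can nearly double the mortality doubling time, ln(2)/b, and roughly triple the baseline in one cohort, yet move neither significantly in a cohort housed and fed differently. Overall hazard drops by about a quarter in both.

The cause is not settled. For a given benefit, a higher fitted baseline forces a flatter slope, which might produce the disagreement. It is also possible that the drug really acts at different ages under different husbandry.

**2. How should you analyze your own cohort?**

Begin with Kaplan–Meier curves and the Cox hazard ratio. These show the benefit, though the ratio averages over age and cannot show slower aging.

If you also want the parameters, the following checks are worth trying. Fit each arm with t measured from first dosing. Plot the log of deaths per mouse-day at risk, in age bins, against each fitted line. Refit with entry delayed beyond the earliest 5–10% of deaths. Separately, refit with survivors censored at the age when 90–95% have died.

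If the lines fit badly or your interpretation changes, present survival curves and age-specific hazard ratios. Otherwise, give both parameters with intervals as a description of this cohort.

**3. When can the mice serve as a slow-aging reference?**

The split must recur independently, however small your first P value. Using the same starting age, subtract one cohort's treatment effect on slope from the other's, with standard error √(SE₁² + SE₂²), and repeat for log baseline. Comparing P values does not test agreement. Two cohorts can reveal a conflict, but nobody knows how many confirm a split, and any label covers only the conditions where it recurs.

With one cohort, use the blood to test whether the clock tracks a survival benefit, and do not designate these mice a slow-aging standard.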